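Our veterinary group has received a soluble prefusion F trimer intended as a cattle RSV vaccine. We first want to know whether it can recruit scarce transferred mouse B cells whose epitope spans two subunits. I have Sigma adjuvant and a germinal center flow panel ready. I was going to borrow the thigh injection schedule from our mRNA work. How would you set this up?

Include an intraperitoneal protein group and analyze its spleens. Give other mice the same dose in the thigh as a route control, collecting their inguinal nodes. Compare epitope-specific donor shares of germinal center B cells at days 8 and 13.

Your borrowed schedule alone could wrongly condemn the antigen, because an adjuvanted trimer that primes through the peritoneum may barely do so from muscle. That behavior is known for one HIV Env preparation and may not extend to F, which is why you should pilot both. Neither outcome predicts performance in cattle.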